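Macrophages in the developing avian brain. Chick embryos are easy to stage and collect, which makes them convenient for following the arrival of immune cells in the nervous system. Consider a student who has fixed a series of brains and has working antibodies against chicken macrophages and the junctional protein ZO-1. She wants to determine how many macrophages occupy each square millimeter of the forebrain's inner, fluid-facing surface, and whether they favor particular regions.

Cells resting on a cavity wall need support before they are stained. On slide-mounted frozen sections they can detach and gather on the glass, lowering the count and falsifying the map. Bare floating slices can lose them in patches, which no single multiplier corrects.

Set the unopened brain in agarose and cut vibratome slices about 500 µm thick. Because cutting exposes the lumen, **each slice must be embedded a second time**. With as little rinsing or transfer as possible, drip on low-melting agarose (try 2–3%, near 37°C), add a coverslip, and remove it once the gel sets. Stain through the gel, then take confocal stacks at evenly labeled depths away from the cut faces. Divide attached macrophages by the ZO-1 surface area, listing unattached cells separately.

In mouse embryos this keeps density and position close to the living state, but the evidence is limited and may not carry over to birds. Pilot the conditions, inspect for clumps and bare patches, and, if the cells can be labeled beforehand, image the same field before and after staining.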